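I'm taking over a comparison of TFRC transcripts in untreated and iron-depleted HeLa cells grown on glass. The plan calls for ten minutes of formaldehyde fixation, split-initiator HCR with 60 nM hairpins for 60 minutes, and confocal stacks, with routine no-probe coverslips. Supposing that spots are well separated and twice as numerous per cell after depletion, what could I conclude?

I'd be counting the products of an amplifier supplied in excess, and such a surplus can, over time, add signal unrelated to the target. I know this concentration from paraffin sections, where autofluorescence encourages overnight amplification and counts can be inflated, probably by hairpins sticking or polymerizing alone. There I'd try 6 nM and keep the long incubation.

But that concern is about a whole night's exposure, and mine lasts an hour. Using 60 nM for 45 to 90 minutes is conventional digital HCR, established for counting resolved molecules in samples like these. With the routine controls and replicates in order, I could conclude that depletion roughly doubles TFRC transcripts per cell. I'll leave the hairpins at 60 nM and run the plan as written.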